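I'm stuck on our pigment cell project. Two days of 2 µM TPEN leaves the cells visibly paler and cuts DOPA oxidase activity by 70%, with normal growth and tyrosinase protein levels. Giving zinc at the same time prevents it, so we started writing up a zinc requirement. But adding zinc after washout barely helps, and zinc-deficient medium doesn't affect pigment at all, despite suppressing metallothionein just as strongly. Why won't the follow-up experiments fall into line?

My best bet is that TPEN is depriving tyrosinase of copper. Tyrosinase needs two copper ions, so you could get normal amounts of inactive protein. Cellular Cu(I) is tightly held, but in an ordinary incubator TPEN can still strip it, because oxygen traps the captured metal as Cu(II).

That would explain the follow-ups. Zinc given simultaneously occupies TPEN and blocks copper capture, so it rescues whichever metal matters, whereas zinc after washout cannot replace lost copper. Your deficient medium suggests that lowering zinc alone isn't enough.

I'd try these next, in order:

- Split a lysate from washed, TPEN-treated cells and preincubate for 30 to 60 minutes with nothing, copper sulfate or zinc sulfate at 1, 5 and 20 µM, then assay DOPA oxidase. Use EDTA-free buffer, and include untreated lysate and lysate-free metal blanks, since copper itself oxidizes DOPA. Recovery with copper alone would be strong evidence, though failure wouldn't exclude it because reloading can be inefficient.
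- Wash TPEN out of live cells and add 5 to 20 µM copper, matched zinc or plain medium. Measure activity at 6 and 24 hours, and allow several days for pigment. Avoid testing copper by co-addition, which would also just neutralize TPEN.
- Deplete copper independently with PSP-2, a cell-permeant Cu(I)-selective chelator, titrated for two-day viability and run alongside TPEN. It should reproduce the pallor, while PSP-2 preloaded with equimolar Cu(I) should not. About 200 µM bathocuproine disulfonate for two to four days is a fallback, but it stays outside cells, so a negative result means little. A rise in CCS protein would support copper depletion, and ICP-MS can confirm it.

If copper doesn't rescue, the less likely explanation is that TPEN reaches a secretory pathway zinc pool that deficient medium spares, since metallothionein mainly reports cytosolic zinc. Check TYRP1, which depends on zinc delivery there, and assess tyrosinase maturation by Endo H digestion and its localization by staining. Misprocessed enzyme might need replacing, so extend the zinc rescue to 72 hours.

Hold off on writing up a zinc requirement. For now, you've shown that TPEN reduces tyrosinase activity without reducing its abundance, and the lysate experiment could identify the metal in an afternoon.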